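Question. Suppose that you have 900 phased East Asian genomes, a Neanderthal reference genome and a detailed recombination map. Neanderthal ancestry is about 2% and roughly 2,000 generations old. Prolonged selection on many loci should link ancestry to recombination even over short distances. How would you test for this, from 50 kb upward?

Model answer. The predictor can influence how the outcome is measured. If a score responds to a side property as well as its target, an association can arise from measurement alone. In older brains, enlarged fluid cavities possibly both dilute spinal fluid proteins and contaminate MRI measures of white matter, making the two seem biologically linked.

Ancestry must be inferred by a caller, and callers miss short tracts. Regions of low recombination keep longer ones and probably gain apparent ancestry. That opposes the positive correlation expected from purging, so prolonged selection could be overlooked, or even read as favouring introgression.

For Neanderthal ancestry, different callers agree only weakly at tens to hundreds of kilobases, where the correlation's sign can depend on caller and posterior threshold. Good agreement takes several megabases. I would build maps with several callers, from both mean posteriors and thresholded calls, and put them on an even grid of genetic distance, since the question concerns timing. I would apply a maximal overlap Haar wavelet transform and correlate the maps with each other, then with recombination, at each scale. If only broad scales gave consistent results, I would report the duration of selection as unresolved.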